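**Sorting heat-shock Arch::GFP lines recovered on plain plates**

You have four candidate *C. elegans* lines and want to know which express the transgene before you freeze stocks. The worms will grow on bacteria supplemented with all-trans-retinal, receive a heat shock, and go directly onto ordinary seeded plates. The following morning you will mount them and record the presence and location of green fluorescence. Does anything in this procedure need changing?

The only readout here is fluorescence, and Arch::GFP is expressed at similar levels with and without retinal. Ordinary recovery plates are therefore suitable.

The same transfer does cause trouble when the readout is silencing. Arch needs retinal to work, and worms removed from it at induction, or three hours afterwards, show no paralysis under green light even if they were raised on it. For that assay, you would continue feeding and test 12–24 hours after heat shock. You are asking only whether the protein is made and where, which its tag reports either way.

Carry out the screen as follows.

1. Pick well-fed worms of the same stage from each line, so that differences in age do not confuse the comparison.
2. Set aside some from each line without heat shock. These will reveal any leaky expression. Include nontransgenic worms as a guide to gut autofluorescence.
3. Give the remaining animals your standard heat shock, using the same temperature and duration for every line.
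4. Move them to ordinary seeded plates and return them to their usual growth temperature. GFP is visible by about three hours, so the following morning allows enough time.
5. Mount the worms and image every group with the same objective, illumination and exposure.
6. Record which animals show fluorescence above their uninduced siblings, and in which tissues. Enter the result as "expression confirmed", since that is what the images show.

If a line stays dark, check that the animals carry the transgene, that the plates reached the heat-shock temperature, and that the microscope detects GFP in a known fluorescent strain. Adding retinal will not fix a lack of expression.

Keep the plain recovery plates, and freeze the lines that show clear induced fluorescence in the expected tissues.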